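**Background**

A quick look at a fractionation blot suggests that the gene regulator YAP1 hardly binds chromatin. In fact, it slips off while cells are lysed and washed. The histone controls look normal because they bind far more tightly, and crosslinking before lysis reveals the missing association.

Stained Toxoplasma cysts can likewise suggest that a membrane-associated protein moves inward with age. Mild detergent in every buffer extracts it from the edge of older cysts, whereas a brief pulse leaves it there.

In each, opening the sample removes part of what was to be measured.

**Exercise**

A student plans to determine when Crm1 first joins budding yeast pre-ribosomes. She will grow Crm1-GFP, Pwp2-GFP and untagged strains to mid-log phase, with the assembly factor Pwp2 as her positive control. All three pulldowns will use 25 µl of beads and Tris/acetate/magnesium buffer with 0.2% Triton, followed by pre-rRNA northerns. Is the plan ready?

**Solution**

Like YAP1 and the cyst protein, Crm1 must stay attached throughout extraction. Pwp2 resembles the histones, since its success says nothing about a more fragile contact. She could obtain perfect controls and still wrongly exclude Crm1 from early particles.

Indeed, this buffer can leave Crm1 pulldowns at background for every pre-rRNA, including nucleolar 35S. Unlike the cyst case, the loss hasn't been traced to detergent, so changing that alone may fail.

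She should bind and wash all three samples in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors. Added Ran is unnecessary. Pwp2 should recover 35S and 23S, while Crm1 should recover 35S together with 27S and 20S, the known cargo RNAs that are her proper positive controls.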